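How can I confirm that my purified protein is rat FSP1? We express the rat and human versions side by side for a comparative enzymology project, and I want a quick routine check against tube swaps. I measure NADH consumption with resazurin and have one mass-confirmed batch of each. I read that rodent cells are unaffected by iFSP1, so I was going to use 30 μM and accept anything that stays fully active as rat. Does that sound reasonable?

You could end up rejecting real rat enzyme. Resistance in cells does not guarantee resistance after purification. In your type of assay, iFSP1 inhibits mouse FSP1 with an IC50 of approximately 13 μM, versus 0.33 μM for human. Thus 30 μM substantially inhibits both, while 2 μM separates them well.

The evidence is limited, and rat may differ. Titrate both confirmed batches at fixed substrate concentrations, multiply their IC50s, and use the square root as your test dose. Set cutoffs from replicate curves, and use intact mass if the ranges overlap.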